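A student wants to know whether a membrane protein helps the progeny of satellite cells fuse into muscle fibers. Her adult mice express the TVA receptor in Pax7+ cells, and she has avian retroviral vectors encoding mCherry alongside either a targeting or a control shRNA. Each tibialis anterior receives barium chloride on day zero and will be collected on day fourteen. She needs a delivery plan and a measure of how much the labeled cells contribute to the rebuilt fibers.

Inject the RCAS vector directly into the regenerating muscle around days two and three, as usual. This follows from how a labeled fiber comes about.

First, a cell must integrate the vector, which happens most readily during division. Barium chloride drives satellite cells to proliferate, providing abundant targets on those days.

Next, suppose infection yields N labeled descendants, of which a fraction f fuse. Labeled fibers scale roughly with Nf, and labeled single cells with N(1 − f). Dividing cancels N, so compare mCherry+ fibers per mCherry+ single cell between groups. The ratio is approximate because several cells can enter one fiber.

Injury becomes a problem when the question concerns quiescence, because damage itself activates the cells. In that case, concentrated RCAS given by tail vein on three consecutive days can label enough cells in untouched muscle. Controls three weeks later should be over 95% Pax7+ and under 5% MyoD+, exposing any rise in MyoD or fusion. That route has mixed results across laboratories and needs a labeling pilot.

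Here, repair is the subject, so local delivery after injury is right.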